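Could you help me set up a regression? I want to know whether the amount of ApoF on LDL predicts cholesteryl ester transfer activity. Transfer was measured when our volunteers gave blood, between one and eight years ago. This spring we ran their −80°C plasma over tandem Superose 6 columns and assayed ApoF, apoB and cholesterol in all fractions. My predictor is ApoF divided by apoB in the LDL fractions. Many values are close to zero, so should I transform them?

Rebuild the predictor before fitting anything. Frozen LDL slowly sheds its ApoF, which then runs at about 96 kDa. Your present ratio may therefore reflect freezer time more than biology, and no transformation will restore the missing protein.

1. Reopen each full profile and mark the valleys separating the LDL, 470 kDa and 96 kDa peaks.
2. Obtain each peak's amount by summing concentration times fraction volume.
3. Use **(LDL-peak ApoF + 96 kDa-peak ApoF) / apoB in the whole LDL peak**, all in moles, as your predictor. The HDL-associated 470 kDa pool seems unaffected by storage and stays out.
4. Compare the three-peak total with whole-plasma ApoF, and investigate losses above roughly 10%.
5. Regress transfer activity on the new ratio, then check whether the relationship holds among samples of similar storage age.

Support for this reconstruction is thin, and it is better for groups than for individuals, so treat the slope cautiously. Try to confirm any association in freshly drawn plasma.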